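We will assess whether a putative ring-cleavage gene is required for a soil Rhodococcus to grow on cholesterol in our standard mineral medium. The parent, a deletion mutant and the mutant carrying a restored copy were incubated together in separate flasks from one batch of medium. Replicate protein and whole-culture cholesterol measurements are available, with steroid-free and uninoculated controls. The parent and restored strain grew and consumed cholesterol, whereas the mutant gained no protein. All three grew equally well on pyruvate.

A steroid growth result reflects both the organism's enzymes and whether the delivery suits that strain and that steroid. An unfamiliar isolate that fails to grow therefore needs testing without carrier, with methyl-β-cyclodextrin and with tyloxapol. Success with a different isolate or steroid would not excuse this.

In the present design, the mutant's own parent grows on the same steroid in the same batch of medium, and restoring the gene restores growth. Delivery is thus adequate for this genetic background, and we will make the ordinary comparison without adding carrier conditions.

For each replicate, we will subtract the protein of the steroid-free control to obtain net growth. Removal will be calculated as 1 − (culture cholesterol ÷ uninoculated cholesterol). We will report differences among the three strains with confidence intervals, using the pyruvate cultures to address a general growth defect.

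Mutant extracts will also be examined for intermediates, since a blocked pathway can transform cholesterol without supporting growth. Loss of growth with restoration by complementation will be interpreted as a requirement for the gene in this medium.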